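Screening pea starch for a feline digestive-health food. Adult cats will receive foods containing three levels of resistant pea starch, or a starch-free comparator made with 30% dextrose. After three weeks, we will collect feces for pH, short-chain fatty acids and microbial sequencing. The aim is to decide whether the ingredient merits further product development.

1. Try the comparator in a few cats for up to two weeks before enrolling the rest. About 45% dextrose gives Beagles diarrhea, high fecal pH, low fatty acids and a changed microbiota. Those fecal changes may come from diarrhea as sugar draws water into the gut, or from bacteria losing their supply of fiber and resistant starch. Cats on 30% could fare better or worse.
2. Compare stools, fecal dry matter, intake and weight with values on the usual food, since an ill comparator group can flatter any ingredient. Target stool scores of 3.5–4 (1 is liquid, 5 is hard). Withdraw the food if scores keep falling under 3 or intake and weight drop.
3. Retain a comparator that passes. Otherwise, swap in pregelatinized starch and repeat the check, because success with it is not assured.
4. Assay the finished foods and compare every pair. In dogs, corn foods differing fourfold in resistant starch yield similar total fatty acids and microbiota, but research groups reach different results, and pea starch needs its own test.
5. Record tolerance throughout, and advance the ingredient only if its benefit appears among well-tolerated foods.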